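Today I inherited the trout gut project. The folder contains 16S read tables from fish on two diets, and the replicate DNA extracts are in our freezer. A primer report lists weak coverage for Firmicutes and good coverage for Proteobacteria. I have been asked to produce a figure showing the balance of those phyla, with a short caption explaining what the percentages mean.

I need qPCR on these exact extracts first, covering both phyla and total bacteria. Weak coverage does not justify captioning Firmicutes as underestimated, since the lineages in these fish could amplify above average and take extra reads. I'll compute read proportion × total copies ÷ phylum copies, then check whether replicates fall convincingly above one or below it. Inflated Firmicutes would also push Proteobacteria down. Alongside that, I'll compare weighted scores with straight mismatch tallies, which might predict our reads better. That isn't well established, and qPCR isn't unbiased, so any conflict that changes the figure gets a shotgun check.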